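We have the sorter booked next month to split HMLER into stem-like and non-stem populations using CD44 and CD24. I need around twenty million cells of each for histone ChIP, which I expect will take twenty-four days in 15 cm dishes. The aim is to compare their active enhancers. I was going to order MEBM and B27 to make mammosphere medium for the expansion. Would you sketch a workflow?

Plan the expansion around complete medium instead. Use DMEM:F12 (1:1) supplemented with 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL, hydrocortisone at 0.5 µg/mL and penicillin/streptomycin. Both populations keep their character in it for about a month. Your harvest fits that window, though longer stability isn't established.

On dishes in mammosphere medium, expect to lose the non-stem population and find epithelial, CD24-high cells among the stem-like ones by two weeks. Your surviving enhancer map would represent two cell types.

Other groups' results are mixed and the evidence is modest, so buy enough of both media for a pilot. Sort to better than 99.5%, plate each population in each medium, and after 14 days compare viability, morphology and CD44/CD24 with the starting cells. Before crosslinking, check the markers once more against parental cells.

If neither medium preserves both populations, fix cells soon after sorting. If complete medium keeps them healthy and distinct, scale up in it.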